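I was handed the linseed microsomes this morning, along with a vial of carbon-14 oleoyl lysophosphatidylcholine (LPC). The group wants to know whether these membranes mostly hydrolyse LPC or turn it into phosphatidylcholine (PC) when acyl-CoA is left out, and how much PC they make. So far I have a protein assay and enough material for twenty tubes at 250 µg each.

These membranes already contain LPC, and whatever I add joins that pool. If I swamp it for a stronger signal, I could get mostly free fatty acid from membranes that would otherwise favour PC.

So I need the pool size first. I'll isolate the LPC by thin-layer chromatography and quantify its methyl esters by gas chromatography against an internal standard. Safflower's roughly 14 nmol/mg would mean 3.5 nmol per tube, but linseed may differ. My addition, A, will sit at or just below the measured amount, E. Weak counts will call for a higher specific activity. The dose effect is poorly documented, so I'll also try 0.5, 1, 2 and 5 times E.

I must scrape diacylglycerol too, since its label probably comes through PC. With T as their combined counts and H as fatty acid counts, the transacylated share is T/(T + H).

For amounts, my diluted specific activity, S, is the stock value times A/(A + E). Each PC takes two LPC molecules, so I'll report approximately T/(2S) nmol.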